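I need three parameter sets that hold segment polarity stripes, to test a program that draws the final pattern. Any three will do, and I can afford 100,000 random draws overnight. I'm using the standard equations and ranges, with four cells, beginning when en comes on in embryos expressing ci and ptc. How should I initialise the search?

Best answer: Working sets are rare, but with your budget even one in a thousand would be ample. A subtler matter is that some regulators are present before your simulation begins. Setting such species to zero produces a transient that can strand a multistable network in the wrong state. Here WG can activate en ahead of its repressor CN, cutting the yield about sixfold. Anyone measuring the success fraction should therefore solve the ci and ptc background for each set.

You, however, will accept any three. A set that ends in stable, correct stripes is valid however many others were lost, and you can still expect hundreds. Use the ordinary start: put wg and WG at 1 in one cell, en and EN at 1 in its posterior neighbour, and everything else at zero. Stop at the third success.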